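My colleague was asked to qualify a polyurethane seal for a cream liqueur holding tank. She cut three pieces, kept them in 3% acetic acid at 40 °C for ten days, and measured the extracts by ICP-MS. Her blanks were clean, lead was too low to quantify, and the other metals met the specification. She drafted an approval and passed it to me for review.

Her result supports acidic, aqueous foods only. An elastomer that looks clean in acid can fail for lead or nickel in 50% ethanol, and the lead difference can exceed a hundredfold. Her comfortable margin therefore cannot clear a cream liqueur seal.

I would hold the approval and have her expose fresh replicates to each liquid, with matching blanks, at 2 mL per cm² for ten days at 40 °C. Since either liquid may extract more, she should compare the larger of the two values with the limit, metal by metal.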